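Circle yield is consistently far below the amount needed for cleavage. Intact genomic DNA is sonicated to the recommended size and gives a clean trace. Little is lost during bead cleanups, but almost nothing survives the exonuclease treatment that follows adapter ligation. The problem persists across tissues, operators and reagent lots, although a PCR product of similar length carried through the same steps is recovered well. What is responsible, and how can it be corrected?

The likeliest cause is sonication, possibly through damage that a size trace cannot reveal. A fragment survives only with hairpins sealed onto both ends, so unrepairable ends and internal nicks are costly. The PCR product escapes shearing, and its recovery shows that the adapter and ligation work.

Try enzymatic fragmentation first, since it can greatly improve circle yield. Digest 3.5 to 4 µg in EDTA-free buffer, for example with KAPA HyperPlus, using a short time course to reach 300 bp. The gain may vary, so measure recovery before scaling up.

If you need to keep sonication, consider these causes in order:

1. Shearing is damaging the DNA. Use buffered low-EDTA TE rather than water, keep the bath cold and use the gentlest treatment that reaches size.
2. End repair is inadequate. Sheared ends need much more repair than PCR ends, so clean up the DNA beforehand and halve the input per reaction.
3. There are too many ends for the adapter. If the control is used at lower mass, it would hide this. Match the inputs and aim for at least a tenfold molar excess of adapter.

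To distinguish them, compare equal masses of untreated PCR product, sonicated PCR product, sonicated genomic DNA and genomic DNA cut with a blunt cutter such as AluI. Measure each before and after exonuclease treatment. Good survival of only the unsonicated samples implicates shearing or repair, and rescue at lower input points to reaction capacity.

If yield stays low, switch to CHANGE-seq, which uses tagmentation and needs roughly fivefold less DNA than standard CIRCLE-seq.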